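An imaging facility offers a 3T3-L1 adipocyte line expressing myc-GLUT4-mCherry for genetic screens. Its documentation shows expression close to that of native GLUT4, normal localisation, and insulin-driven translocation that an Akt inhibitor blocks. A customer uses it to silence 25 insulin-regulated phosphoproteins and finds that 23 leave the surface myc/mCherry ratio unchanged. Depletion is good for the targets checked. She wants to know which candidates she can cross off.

Keep the candidates until the line has been compared with parental adipocytes, and retest those that matter on endogenous GLUT4.

**1. Why does the documentation not settle the matter?**

It never tests sensitivity to gene depletion. A reporter with all these properties can miss most effects that knockdowns have on the native transporter. Her results therefore describe only the reporter, and explanations involving redundancy or leftover protein are premature. Direct evidence covers just one construct in one model, and the cause is unresolved, so this line needs its own test.

**2. What experiment should she run?**

She should transfect differentiated parental and reporter cells side by side with a non-targeting control and about ten regulator siRNAs, including Rab10, Stx16, Trarg1, Stx6 and Vps45, and verify equivalent depletion. Akt1/2 and Tbc1d4 are unreliable benchmarks. She then applies zero, 0.5–1 nM or 100 nM insulin for 20 minutes in bicarbonate-buffered medium.

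Parental cells are labelled with LM048 while alive, cold and glucose-free, and fixed afterwards, because the antibody is conformation-sensitive and binds nonspecifically inside permeabilised cells. Insulin should raise staining roughly fivefold, and GLUT4 siRNA should lower it. Reporter cells are labelled for surface myc. Both lines are co-stained for surface transferrin receptor (TfR). She also records total GLUT4, since a ratio can hide protein loss.

**3. How does she reach a decision?**

For every line, cargo and dose, she computes response = knockdown signal / non-targeting signal. Across the panel, she fits reporter-line response = intercept + slope × parental response.

A GLUT4 slope approaching one, with scatter consistent with replicate noise, qualifies the line. A flat GLUT4 slope beside a TfR slope near one shows that the knockdowns work in both lines but the reporter misses them. She should then rescreen in parental cells, because no correction factor will restore the hits. Two flat slopes call for checking transfection and noise first.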